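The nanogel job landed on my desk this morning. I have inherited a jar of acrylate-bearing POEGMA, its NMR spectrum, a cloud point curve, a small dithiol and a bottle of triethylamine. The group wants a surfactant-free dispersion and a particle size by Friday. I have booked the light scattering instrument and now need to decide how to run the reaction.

My instinct is to dissolve everything in cold water and turn up the heat. But where would the dithiol be once the chains collapsed? Quite possibly it would still be in the water, and I would be sizing clumps that dissolve as they cool. I cannot rely on a later dose soaking in, either.

I need the reagents caught inside as each particle forms, so everything goes into THF together. I will use 0.5 mg/mL polymer, with moles of dithiol equal to 0.5 × grams of polymer × moles of acrylate per gram, and add catalytic amine last. I will immediately drip that into three volumes of briskly stirred deionized water at 70 °C and leave it hot for two hours. The flask stays vented in the hood because the THF will boil off.

My trapping picture is unproven, and this polymer may behave differently. Friday's report therefore needs sizes and count rates through a full cooling and reheating cycle. If the cold counts resemble plain water, I will reintegrate the spectrum and try other dithiol and catalyst amounts.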